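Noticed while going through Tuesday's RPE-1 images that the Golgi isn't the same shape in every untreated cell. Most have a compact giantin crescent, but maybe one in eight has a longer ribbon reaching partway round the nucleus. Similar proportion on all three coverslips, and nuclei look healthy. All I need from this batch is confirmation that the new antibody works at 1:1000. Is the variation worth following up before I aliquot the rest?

No, that sounds like normal variation, so go ahead and aliquot. The Golgi in unsynchronised RPE-1 cells ranges from a compact crescent to an extended ribbon, changing with cell cycle stage, spreading and migration. A similar minority on all three coverslips, with healthy nuclei, fits an ordinary growing culture.

For your purpose, what matters is crisp perinuclear staining with little background at a sensible exposure. If you have that, 1:1000 works. Save an image showing both shapes with the lot number, fixation and acquisition settings as a reference for the next batch. Follow the supplier's storage instructions, and if freezing, keep aliquots to at least 10 µl to limit evaporation and adsorption.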